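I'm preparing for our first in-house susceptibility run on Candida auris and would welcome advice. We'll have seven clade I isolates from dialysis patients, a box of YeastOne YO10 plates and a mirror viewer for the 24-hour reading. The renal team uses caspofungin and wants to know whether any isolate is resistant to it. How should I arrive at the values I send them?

Don't report resistance from an unbroken pink caspofungin row alone. It can mean an FKS1 mutant, but about a third of clade I wild types show it too.

Use your mirror to locate the lowest concentration in that row with roughly 50% less growth than the drug-free control, and record it as an off-label reading. For all seven isolates, check micafungin and anidulafungin by color. Either exceeding 0.25 mg/L suggests a mutant. Results may not carry over between laboratories, so until you've validated both steps locally, send all-pink isolates for confirmation.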